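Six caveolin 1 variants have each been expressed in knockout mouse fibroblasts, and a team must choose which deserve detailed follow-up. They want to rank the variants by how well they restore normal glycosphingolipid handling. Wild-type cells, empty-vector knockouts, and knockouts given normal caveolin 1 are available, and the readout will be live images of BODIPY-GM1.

Any ranking depends on a gap between the reference cells. Let F be a cell's background-corrected BODIPY signal inside lysosomes divided by its total signal. Using averages for each line:

Rescue = (F in knockout − F in variant) / (F in knockout − F in wild type).

Now consider what sets the denominator. During 15 minutes of uptake, slowly budding caveolae contribute little, so the references nearly coincide. Dividing by that tiny difference ranks noise. The gap opens after hours of excess lipid, when knockouts accumulate it in lysosomes.

It follows that F must be measured after sustained exposure. Supply 5 µM albumin-complexed BODIPY-GM1 continuously for 3 hours at 37 °C, wash, and chase for 1 hour. Mark lysosomes with 20 nM LysoTracker Deep Red late in the chase. Include a 15-minute set, in which all lines should agree.

Published experience is inconsistent and the localization evidence is mostly qualitative. Before ranking anything, verify that your gap exceeds clone-to-clone variation and that normal caveolin 1 closes it. The scores describe rescue under lipid excess only.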